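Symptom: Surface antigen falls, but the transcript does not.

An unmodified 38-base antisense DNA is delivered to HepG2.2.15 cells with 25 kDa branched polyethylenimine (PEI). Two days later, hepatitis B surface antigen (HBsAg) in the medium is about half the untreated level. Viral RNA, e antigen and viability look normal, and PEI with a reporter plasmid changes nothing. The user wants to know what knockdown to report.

Likely cause: Short DNA bound to branched PEI can produce this whole pattern without targeting. Plasmid complexes and either component alone do not reproduce it.

Fix: Rerun beside a non-targeting 38-mer complex with identical backbone, strandedness, dose and PEI-to-DNA ratio. Report 1 − (targeting HBsAg/control HBsAg), plus both signals against untreated cells, since the formula assumes that effects multiply. Equal signals mean no specific knockdown. Evidence across cell lines is sparse, so also try another carrier and verify uptake. An isolated HBsAg drop seen only with PEI points to the complex.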